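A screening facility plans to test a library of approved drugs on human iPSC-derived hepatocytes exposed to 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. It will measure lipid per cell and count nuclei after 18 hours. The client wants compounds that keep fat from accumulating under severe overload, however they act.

Question 1. When would this cocktail mislead?

It misleads when TUDCA is used to judge whether ER stress contributes. TUDCA reduces lipid at 0–50 µM palmitate, but that effect disappears at 200 µM.

Question 2. Does that concern apply to this client?

No. The client wants activity under severe overload by any mechanism, so a drug that works only at light loads is correctly passed over.

Question 3. How should the facility proceed?

The cocktail gives a large, reproducible signal without detectable apoptosis at 18 hours. The facility should screen with it and select compounds that lower lipid while preserving nuclear counts.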